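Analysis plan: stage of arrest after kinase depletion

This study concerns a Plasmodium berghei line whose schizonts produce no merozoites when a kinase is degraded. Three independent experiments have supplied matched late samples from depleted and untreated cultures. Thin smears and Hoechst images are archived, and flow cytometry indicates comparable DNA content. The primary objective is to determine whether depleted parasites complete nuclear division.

We will score Giemsa nuclei and Hoechst foci as separate outcomes. Segregated chromosome sets may occupy a single undivided nucleus, so fluorescence alone could conceal a failed last division.

For each stain, we will compare the proportion of schizonts with counts above ten between depleted and untreated cultures. A steep fall by Giemsa with foci largely preserved will be reported as consistent with segregation without final division. Because this reading is not well validated and smears may merge adjacent nuclei, any firm conclusion will require nuclear envelope imaging.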